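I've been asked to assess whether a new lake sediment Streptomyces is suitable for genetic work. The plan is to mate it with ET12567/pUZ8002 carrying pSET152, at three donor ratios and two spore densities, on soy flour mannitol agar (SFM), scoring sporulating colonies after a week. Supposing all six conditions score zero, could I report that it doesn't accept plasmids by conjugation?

My six tests have a lot in common, none of it validated for this organism. If a shared ingredient prevents success, six negatives amount to one negative repeated.

Here they share the agar, the donor and the scoring rule. SFM alone can account for a complete blank in an isolate that mates well elsewhere, though no one knows how. I could report only that this recipe failed. Anything stronger might discard a usable strain.

So casein starch agar goes in alongside SFM now, each with 10 mM MgCl₂. It isn't guaranteed to win, but it can rescue such failures. I'll cross both with S17-1 as well, because that methylating donor sometimes does more than ten times better. Before recording any zero, I'll wait at least ten days, restreak even shiny, sporeless colonies on selective plates lacking added magnesium or calcium, and check them for integration.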